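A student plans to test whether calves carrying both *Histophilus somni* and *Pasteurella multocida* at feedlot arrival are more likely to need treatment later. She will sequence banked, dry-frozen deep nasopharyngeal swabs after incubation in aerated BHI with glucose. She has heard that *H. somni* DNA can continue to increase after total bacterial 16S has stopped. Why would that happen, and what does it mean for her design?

**1. Why does the DNA increase so late?**

Probably because *H. somni* survives freezing and is still dividing late in the incubation. That is an inference, since qPCR on a fixed amount of DNA measures a species' share and does not count cells. The pattern itself is known: total 16S plateaus at 10 h, while *H. somni* DNA peaks at about 14 h in at least some culture-positive swabs. It does so without the CO₂ and supplements normally needed in pure culture.

**2. How should she enrich the swabs, and what does she gain?**

She should thaw each briefly, transfer the head to 14 mL BHI with 1% glucose, fit an air-permeable seal, and stir vigorously at 35°C for 14 h. Sequencing at the 16S plateau distinguishes positives from negatives fairly well, but waiting typically gives at least three times the *H. somni* coverage to support each call. *P. multocida* peaks then too, with a more modest gain.

The price is four hours and some detections of *Mycoplasma bovis*, which needs a different method anyway. She should score co-carriage as the presence of both species, because enrichment skews their original proportions.

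**3. What must she do before classing a calf as a non-carrier?**

She must check her own bank, where freeze injury or starting load could shift the peak. Missed carriers would land in the wrong group and could distort the association with illness.

She should enrich three or four known positives and one negative, pellet 1 mL at 0, 8, 10, 12, 14 and 16 h, and measure both species in copies per mL by qPCR. Positives need separate plots, because mixing in negatives can disguise the increase.

Should *H. somni* never pass its initial level, broth negatives are untrustworthy, and she should try supplemented broth in 5% CO₂ or fresh swabs. If it rises, she should keep the broth and process the whole cohort at the two species' joint peak.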